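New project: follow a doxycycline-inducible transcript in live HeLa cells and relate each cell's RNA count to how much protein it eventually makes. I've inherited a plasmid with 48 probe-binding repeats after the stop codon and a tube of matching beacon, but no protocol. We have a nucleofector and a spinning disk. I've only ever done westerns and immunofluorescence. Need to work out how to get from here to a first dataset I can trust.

I'd make a stable line, count RNA with the beacon early after induction, then follow a fluorescent protein in the same cells. The main risk is that beacon binding changes RNA stability or translation, so test that before collecting data.

1. Get the whole plasmid sequenced with long reads, because repeats delete easily, and grow it in Stbl3 at 30°C. Confirm the beacon match and that it encodes a spectrally separate fluorescent protein, adding one if needed.
2. Check the beacon's chemistry. You want a nuclease-resistant backbone such as 2′-O-methyl, and at least a tenfold brightening with excess complementary oligo.
3. Make the stable line in HeLa expressing rtTA, using tetracycline-free serum. Titrate doxycycline from 1 to 1,000 ng/mL, aiming for tens of separable spots per cell.
4. Nucleofect with the manufacturer's HeLa program, comparing 0.1, 0.4, 0.8 and 3 µM beacon. Plate on glass, allow about four hours for attachment, and keep the lowest dose at which counts plateau. Above about 1 µM, 2′-O-methyl beacons on 3′-UTR repeats can raise both RNA and protein in some lines, and you'll need to find the limit for yours. Uninduced and parental cells reveal false spots, which are often nuclear.
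5. Validate counts against smFISH on the coding region, which handles much like immunofluorescence. Both would count the same inflated RNA pool, so also compare RT-qPCR and protein fluorescence across beacon, scrambled and mock cells, at your counting time and the next day.
6. For the real run, give a two-hour doxycycline pulse while the cells attach, and wash thoroughly once they have. At 37°C with CO2, take whole-cell stacks with a high-NA 60× or 100× objective, 0.3 µm steps and 50 to 100 ms exposures. Count at four and five hours after loading, since later counts can miss more transcripts, then image only protein every 20 minutes overnight.
7. Count with TrackMate or Big-FISH using fixed settings, and plot each cell's RNA against its increase in total fluorescence, summing daughters after division. Aim for 50 to 100 cells in each of three independent runs.

If the beacon shifts protein output even at low doses, image protein live without it and finish with smFISH, which relates RNA to recent production. If you need days of live RNA counts, switch to MS2 tagging, with the same controls.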